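Calcium dyes are used to report changes inside the ear's sensory cells. When a cell's mechanical sensing is blocked, its cytoplasm dims, but its upper region stays bright, probably because organelles trap dye. Measuring both regions together understates the fall.

Recording a visual neuron's response to flickering bars also combines unlike things. Each bar stimulates many inputs, so their individual spatial shapes disappear in the sum, although models show that those shapes can determine motion preference. Both readouts conceal something belonging to particular components.

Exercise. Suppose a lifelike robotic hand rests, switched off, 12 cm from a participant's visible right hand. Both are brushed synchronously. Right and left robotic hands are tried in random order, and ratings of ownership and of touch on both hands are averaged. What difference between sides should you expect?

Solution. The average, like the neuron's sum, cannot reveal what each contributor did. Ownership may behave like the dimming cytoplasm, and doubled touch like the persistently bright region. That assignment comes from limited evidence on rubber hands, where the wrong side lowers ownership but largely spares doubled touch, so it needs checking with robots. If it holds, a one-point ownership drop becomes half a point, which could be dismissed as noise.

Expect a muted difference, and test laterality on ownership alone with a paired t-test. Unlike trapped dye, doubled touch is a real outcome, so report it separately. To check whether the two diverge, subtract each person's touch difference from their ownership difference and test the result against zero.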